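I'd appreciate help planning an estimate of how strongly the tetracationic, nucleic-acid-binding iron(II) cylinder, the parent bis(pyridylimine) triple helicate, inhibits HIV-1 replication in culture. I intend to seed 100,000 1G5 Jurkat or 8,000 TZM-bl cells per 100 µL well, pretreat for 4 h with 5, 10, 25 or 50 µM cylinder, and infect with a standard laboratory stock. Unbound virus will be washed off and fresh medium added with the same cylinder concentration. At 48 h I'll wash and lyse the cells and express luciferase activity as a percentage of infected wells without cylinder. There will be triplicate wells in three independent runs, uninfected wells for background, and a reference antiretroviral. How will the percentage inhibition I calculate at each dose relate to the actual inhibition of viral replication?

Let's write the signal as the number of living cells, times the fraction infected, times the luciferase made per infected cell. We want the viral contribution, but our percentage combines all three.

Now we add a tetracation that enters cells and binds DNA as well as RNA, for 52 hours. Nothing restricts it to viral nucleic acids, and tens of micromolar is a range where we should expect this cylinder to slow growth or kill cells. Would that be enough to matter? With roughly daily doubling, losing just one division halves the cell number, which could read as 50% inhibition with no antiviral action. Washing away dead or detached cells adds to the loss. Our untreated background wells and reference drug would reveal none of this.

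We might also worry that the purple complex absorbs luciferase light. However, washing before lysis removes most of it, so that effect should be much smaller.

So we should expect the calculated inhibition to overstate the true antiviral effect, increasingly with dose. The gap may be modest at 5 µM, while at 25 and 50 µM cell loss could explain much or all of the drop. Its exact size needs measuring in each line. Let's run uninfected cells through identical dosing and washes, count viable cells, and test a constitutive luciferase reporter for general suppression of expression. We can then claim antiviral activity where the viral signal falls while those measures stay near control, roughly 80–90% or better, and confirm it by p24 output.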